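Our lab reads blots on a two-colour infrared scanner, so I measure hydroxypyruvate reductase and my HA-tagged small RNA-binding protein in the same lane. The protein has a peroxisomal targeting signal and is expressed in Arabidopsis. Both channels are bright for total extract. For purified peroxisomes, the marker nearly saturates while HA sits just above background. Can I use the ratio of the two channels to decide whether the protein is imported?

That ratio cannot rule out import. An HA-tagged protein can deliver RNA efficiently yet remain scarce in peroxisomes, even when probed with its own antibody. Test a known RNA cargo in lines with and without the signal. Accept import if it reproducibly reaches peroxisomes only with the signal, provided both total extracts contain it and marker recovery is comparable. Also split your channels onto separate blots, loading more peroxisomal protein for the fusion. No established loading factor exists and the evidence is slim, so run a loading series and report both amounts.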